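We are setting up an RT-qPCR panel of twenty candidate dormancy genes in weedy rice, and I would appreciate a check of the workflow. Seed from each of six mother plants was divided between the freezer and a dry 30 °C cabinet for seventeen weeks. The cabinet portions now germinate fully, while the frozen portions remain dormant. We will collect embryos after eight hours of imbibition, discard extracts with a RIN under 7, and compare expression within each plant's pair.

Pilot both storage treatments together before fixing that cutoff. Afterripened seeds can run about two RIN units lower even when imbibed and fully germinable, so your rule could break every pair. That estimate rests on limited evidence, and the pilot will give your own figure. If frozen portions stay intact and cabinet portions consistently score 6 to 7, accept both. Use short amplicons, identical reverse transcription and reference genes validated in both treatments. Pairing does not separate RNA integrity from dormancy status, and regressing out RIN may remove real differences.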